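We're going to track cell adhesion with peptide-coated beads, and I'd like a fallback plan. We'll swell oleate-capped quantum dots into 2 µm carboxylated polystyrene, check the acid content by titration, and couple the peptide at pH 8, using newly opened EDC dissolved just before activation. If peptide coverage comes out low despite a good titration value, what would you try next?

Hydrolysed EDC is everyone's first suspect, but yours will be fresh. I'd look at the check itself, which responds to more than the thing you need. Such readings run high whenever something else contributes. In dilute benzene-degrading cultures, for instance, nitrite is taken to measure benzene use, yet it can build up while the benzene is untouched, probably because microbes are consuming vitamins.

Your titration may be reassuring in just that way. The dots' oleate apparently brings groups that exchange protons but can't accept a peptide, so you could keep adding expensive peptide for sites that aren't there.

These dots are known to collect on the outside of the bead, probably blocking its carboxyls. As little as a third of the dot-free capacity may remain, even with more titratable acid than before.

I'd therefore measure the loaded batch with a reporter that you can attach and cut free. Activate 5 mg with EDC/sulfo-NHS for an hour at pH 5, and add N-APPA overnight at pH 8, checking saturation with a higher dose. Wash, treat with 4 mM TCEP for 45 minutes, and pellet. Read the supernatant plus two washes at 343 nm (ε = 8,000 M⁻¹cm⁻¹), and take the result as the most peptide you could hope to couple.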